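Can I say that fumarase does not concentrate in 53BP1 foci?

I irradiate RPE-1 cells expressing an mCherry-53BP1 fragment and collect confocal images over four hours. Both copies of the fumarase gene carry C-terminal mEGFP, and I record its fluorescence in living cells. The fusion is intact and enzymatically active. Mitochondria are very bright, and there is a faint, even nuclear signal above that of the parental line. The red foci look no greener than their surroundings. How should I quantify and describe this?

Your green signal comes directly from a tag on the endogenous protein, so you can measure these images and read them in the ordinary way.

Apparently empty foci are a concern when detection depends on immunostaining. An antibody may label mitochondria and nucleoplasm yet miss its target in a nuclear body, perhaps because it cannot enter or its epitope is covered. That calls for testing the same antibody on puncta known to contain fluorescent target. Nothing has to enter your foci and bind fumarase to make it visible, so you need no additional nuclear construct or staining control.

1. Choose settings that capture the faint nuclear signal, and use optical sections through the middle of the nucleus. Avoid regions close to mitochondria, whose light can spill into the measurement.
2. Image parental cells expressing only the red marker at those settings. These show how much green signal comes from autofluorescence and channel crosstalk.
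3. Outline foci using mCherry alone, so that the green image does not influence your selection. Beside each one, mark a patch of nucleoplasm that excludes nucleoli and other foci.
4. Calculate green enrichment as (mean focus intensity − background) / (mean nearby nucleoplasmic intensity − background). A value near 1 means that the focus and its surroundings contain similar concentrations.
5. Average the ratios within each cell, then summarise each time point across independent experiments, with confidence intervals. Foci sharing a nucleus are not independent replicates.

If the ratios stay near 1, write that endogenously tagged fumarase showed no detectable enrichment at 53BP1 foci during the four hours after irradiation. Give the dose and imaging interval as well. That wording allows for a few molecules or visits too brief to capture, while stating the negative result that your experiment supports.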